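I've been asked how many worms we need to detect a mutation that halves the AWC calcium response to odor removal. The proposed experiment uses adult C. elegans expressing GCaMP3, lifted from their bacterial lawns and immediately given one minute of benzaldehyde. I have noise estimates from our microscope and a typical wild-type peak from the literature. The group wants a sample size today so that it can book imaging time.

I should recommend time off food before calculating any sample size. Wild-type adults straight from a lawn will probably average near zero after odor removal, leaving no response for a mutation to halve.

I'll pilot 0, 15, 30, 60 and 120 minutes without food, counting chip time, with at least ten separate worms each and buffer-only controls. Other labs' results are mixed, so the zero-minute group checks my expectation. Then I'll use the shortest reliable interval for both genotypes and base the calculation on the wild-type mean and variance at that interval.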